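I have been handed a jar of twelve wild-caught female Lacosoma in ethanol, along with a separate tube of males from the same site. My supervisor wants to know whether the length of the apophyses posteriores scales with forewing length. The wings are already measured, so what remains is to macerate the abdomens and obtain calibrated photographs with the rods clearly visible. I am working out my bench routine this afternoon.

A female mimallonid may carry loose setae, apparently acquired from a male, in pouches next to her papillae anales, and most can fall out when the segments are extended. My measurement requires exactly that movement. If I went straight to it, I would get my lengths but might erase something nobody could recover.

So my first pictures of each softened abdomen will show the tip still withdrawn, from above and below, under water, before I brush or rinse it. I will log pouch fullness by the animal's left and right. Next I will coax the segments out, put anything released into a vial for that side, and shoot matching pictures. Cleaning and measuring can follow, provided I spare any sacs on the apophyses.

I also need reference images of the males' deciduous setae, taken beforehand with different instruments. I will compare my finds with those and with the female's own, and search the pouch lining for sockets.

Nobody knows how often this loss happens. My paired images will show whether it happens here.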